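Three hours in bafilomycin lets cell biologists measure cellular recycling by blocking its final step. The drug also raises a signal that starts recycling, probably through oxidative stress, so treated controls can make the response to starvation look small.

Microbiologists follow metal export by adding unlabelled metal to bacteria loaded with a tracer. Near growth-inhibiting doses, this addition can slow the tracer's exit, possibly by overloading the cells. In both assays, a supporting reagent moves the quantity under study.

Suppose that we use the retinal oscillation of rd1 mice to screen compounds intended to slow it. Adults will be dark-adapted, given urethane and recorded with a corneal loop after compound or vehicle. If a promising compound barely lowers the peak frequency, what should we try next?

Both groups receive a second drug that reaches the oscillating circuit. Such a shared treatment can displace the baseline without anything in the comparison revealing it. Here it is the anaesthetic, and the direction is known from retinal recordings. Urethane slows the rd1 rhythm to about 7-8 Hz and narrows its peak to roughly 1 Hz, for unknown reasons. The vehicle animals are already slowed, so a useful compound might be discarded.

A metal dose can simply be lowered, but anaesthesia must stay adequate, so change the agent before raising the compound's dose. Repeat both groups under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), supplementing with 10% ketamine doses before an hour has passed. The evidence is limited, but expect vehicle animals to peak at 10-15 Hz, consistent with isolated retina, with a width near 5 Hz. Judge the compound against that baseline alone.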